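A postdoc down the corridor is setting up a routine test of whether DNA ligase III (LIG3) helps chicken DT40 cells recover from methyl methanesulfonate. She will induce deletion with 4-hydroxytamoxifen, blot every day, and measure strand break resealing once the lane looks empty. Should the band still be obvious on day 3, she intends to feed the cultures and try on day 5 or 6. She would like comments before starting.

The decision to wait is the part to change. In these cells, extract ligation activity collapses by days 2 to 3, although the band has hardly faded. Apoptosis sets in around day 4, so on day 5 or 6 she would risk scoring the DNA breakage of dying cells as failed resealing. She should set the date with a plasmid joining assay.

1. Keep an uninduced flask, score apoptosis throughout, and collect at least 30 million cells per extract.
2. Lyse by three rounds of freezing and thawing in three packed-cell volumes of hypotonic buffer, then extract at 500 mM KCl for 30 minutes at 4°C.
3. Pellet debris at 14,000 rpm for 40 minutes. Dialyze the supernatant overnight into buffer with 10% glycerol and 400 mM KCl, and clear it again.
4. Let 0.5–2 µg extract act on 50 ng linearized plasmid for one hour at 25°C. Use 20 µl of 20 mM HEPES-KOH pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT.
5. Digest with protease, SDS and EDTA for 30 minutes at 37°C, then view products on a stained 0.7% agarose gel.
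6. Confirm that even 5 µg depleted extract fails to join DNA, and that 5 ng purified LIG3β rescues it.

Her cells may still reseal breaks, since other ligases remain and an inactive extract does not prove that all cellular LIG3 is gone. Her conclusion needs confirming in nulls kept alive by another mitochondrially targeted ligase, with its possible effect on repair in mind.

Labs have had mixed results, so she should blot the very extracts she assays on days 0, 2 and 3, beside diluted day 0 material. Parallel losses would vindicate her blot, and undiminished joining would send her back to excision and assay specificity. She should expect rescuable activity loss ahead of the band and, on seeing it, run the treatment and recovery on days 3 to 3.5.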